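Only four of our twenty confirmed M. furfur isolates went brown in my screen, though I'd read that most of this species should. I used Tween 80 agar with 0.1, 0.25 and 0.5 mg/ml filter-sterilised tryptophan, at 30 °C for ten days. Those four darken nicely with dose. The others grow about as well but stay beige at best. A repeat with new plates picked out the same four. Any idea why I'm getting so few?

Suspect the medium. At these doses, Tween 80 agar can leave capable producers pale, possibly because it lacks added sulfate, which promotes pigment.

Retest a few beige isolates and one brown one on peptone-free mDixon (per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar). Keep your doses, temperature and timing, adding tryptophan-free and uninoculated controls. Use a heavy, washed inoculum and omit yeast extract, because other nitrogen sources can suppress pigment.

Also try Tween 80 agar at the usual 3 mg/ml for 14 days. Tryptophan only dissolves to about 10 mg/ml in water, so allow for the stock volume.

If they darken, rescreen all twenty on the better medium. Any that stay beige on both may be true weak producers, which you can check by running ethyl acetate extracts on TLC under 366 nm light.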